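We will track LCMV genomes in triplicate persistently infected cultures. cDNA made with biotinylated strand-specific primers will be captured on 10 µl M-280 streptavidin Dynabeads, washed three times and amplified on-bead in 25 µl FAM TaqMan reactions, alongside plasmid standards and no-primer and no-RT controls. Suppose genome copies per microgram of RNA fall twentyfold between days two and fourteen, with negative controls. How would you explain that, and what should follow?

A twentyfold fall corresponds to about 4.3 PCR cycles, so a technical explanation must produce that much difference between early and late samples.

The beads deserve consideration because they absorb and scatter light, and plasmid standards undergo neither reverse transcription nor capture. Absolute copy numbers could therefore be biased. However, every sample receives the same bead quantity, so this bias should largely cancel in the ratio, provided amplification curves are clean. Adding beads to a plasmid dilution series would measure their contribution.

Normalisation could also matter, since ageing cultures change their RNA content. Yet host RNA per cell would have to rise enormously to explain the result, whereas crowded cells usually contain less. Primer-independent cDNA synthesis could blur strand specificity, but biotin capture and washing address this, and negative no-primer controls indicate that they worked.

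The likeliest explanation is a real decline in genome abundance as acute infection settles into persistence. LCMV replicates strongly around day two and is subsequently restrained, with defective interfering particles and viral regulation of polymerase activity being plausible contributors. The decline alone establishes neither the mechanism nor impending clearance. The next step is a denser time course extending beyond day fourteen, since levels can oscillate, measuring genome and antigenome alongside infectious titre and nucleoprotein staining. Widespread antigen with reduced RNA and titre would support restrained replication within persistently infected cells, while a shrinking positive fraction would suggest that some cells are losing the infection.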